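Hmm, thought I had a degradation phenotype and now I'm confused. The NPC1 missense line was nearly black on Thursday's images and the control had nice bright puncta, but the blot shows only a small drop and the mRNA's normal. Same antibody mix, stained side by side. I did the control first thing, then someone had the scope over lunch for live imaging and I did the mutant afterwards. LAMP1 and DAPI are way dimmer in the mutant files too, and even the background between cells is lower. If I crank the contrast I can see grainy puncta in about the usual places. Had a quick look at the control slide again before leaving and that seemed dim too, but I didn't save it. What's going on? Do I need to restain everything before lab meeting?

This is almost certainly the microscope, most likely settings left over from the lunchtime live imaging. NPC1 degradation wouldn't dim DAPI or the background between cells, and your control looked dim afterwards too. You shouldn't need to restain.

Compare the metadata of a morning and an afternoon file, using Bio-Formats in Fiji or the acquisition software. Live imagers usually turn the illumination right down, so check lamp or laser power and exposure first, then gain, binning, objective and bit depth. Compare raw pixel values too, in case the display range differs. If everything matches, look for things the software may not record, such as a neutral density filter left in, a partly closed aperture or a beam splitter sending light to another port.

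Then book half an hour, reload the morning settings and image a fresh field on the control slide. If it's bright again, take both slides back to back with identical settings, avoiding saturation, and finish with another control field to show nothing drifted. If it's still dim, clean the objective, check the immersion medium and try a slide you know is bright. If that's dim too, ask the facility to check the light source. Only restain if the reference looks fine and yours have both faded. Meanwhile, keep them cold and dark.

For lab meeting, show the new images with the same display range. If you can't get scope time, show the blot and mRNA and say the imaging needs repeating. Don't quantify Thursday's comparison or rescale it to DAPI.

Your best evidence for now is a modest drop in protein with normal mRNA. The puncta suggest some mutant reaches lysosomes, but check their overlap with LAMP1 in the new images. An Endo H digest would show whether some is held in the ER, and filipin staining would tell you whether cholesterol export is impaired despite the near-normal protein level.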